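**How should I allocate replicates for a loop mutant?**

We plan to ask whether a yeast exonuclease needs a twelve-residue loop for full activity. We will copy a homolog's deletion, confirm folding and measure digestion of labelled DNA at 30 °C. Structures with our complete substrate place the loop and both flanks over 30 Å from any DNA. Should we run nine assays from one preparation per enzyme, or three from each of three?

**Best answer**

Borrowed endpoints make me pause, because a cut can remove a second function and inflate the apparent importance of the first. With loops, the usual route is a boundary residue that holds the substrate. Fish polymerase θ's loop 2 deletion loses a primer-binding arginine this way, and restoring it alone rescues hairpin extension.

That requires a substrate contact within the deleted stretch. Your loop and its flanks are much too far away to make one, so there is no such contact to restore.

Use the deletion as designed. Make three independent preparations of each enzyme, assay each three times alongside its counterpart, and average within preparations. Compare mutant with wild type using those three averages apiece.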